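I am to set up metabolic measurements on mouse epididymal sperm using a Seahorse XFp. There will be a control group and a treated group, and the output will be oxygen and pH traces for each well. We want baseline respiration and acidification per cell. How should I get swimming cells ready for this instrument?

My instinct is to stick them down, but that adds a step they don't need. Left free at around 8 × 10⁶ in 200 µl, mouse sperm give stable rates over about 50 minutes, apart from the first two cycles. Nor does that density exhaust the oxygen. It dips markedly with each measurement and comes all the way back in between.

This is established for B6D2F1 cauda sperm, and I need to confirm it with ours. I'll record eight cycles without drugs, then inject rotenone and antimycin A to 1 µM each.

The denominator needs the most care. Using everything I loaded would be wrong, since the sensor reads only 2 µl. I'll count after the run and divide each rate by twice the number of sperm per microlitre. That presumes an even spread, which flat traces can't prove. Cells lying beneath the sensor would inflate my answer, so I must look for them before mixing the counting sample.

My decision is to skip attachment, provided the pilot shows full oxygen recovery throughout, flat rates from cycle three and a fall in respiration with the inhibitors.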